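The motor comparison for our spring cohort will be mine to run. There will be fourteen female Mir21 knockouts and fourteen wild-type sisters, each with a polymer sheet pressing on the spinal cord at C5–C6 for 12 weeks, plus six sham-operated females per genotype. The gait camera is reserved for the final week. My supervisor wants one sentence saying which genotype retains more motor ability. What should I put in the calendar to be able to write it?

The natural move is to film strides and call the shorter ones worse. But in females with this injury at 12 weeks, the knockouts stride shorter while swimming faster and lasting longer on a rotating rod. I would miss a performance advantage of more than half.

So the performance tests go in first. I will film swimming at 25–30°C and take speed from continuous swims without wall contact. At the endpoint, I will give five days of low-speed rod training, 30 minutes daily, then average three runs from 3.5 to 35 rpm, capped at 500 seconds. Shams hit that cap, so I will compare them by swimming.

I will compare strides at matched walking speed. If the shams share the gap, each genotype gets compared with its own shams.

Guarding against pain is only a possible explanation. After an hour's acclimatization, I will count withdrawals to ten touches per paw with a 0.4 g filament, omitting from that analysis mice with more than two before surgery.

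My supervisor will get two sentences, one on walking and one on performance.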